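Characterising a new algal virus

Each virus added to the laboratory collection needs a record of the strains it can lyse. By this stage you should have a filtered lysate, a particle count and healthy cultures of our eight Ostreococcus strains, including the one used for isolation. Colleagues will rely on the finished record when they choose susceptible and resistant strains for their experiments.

1. Challenge all eight strains in both soft agarose and liquid, matching lysate, starters, light and temperature. Liquid may miss around half the plate positives on less susceptible strains, while plates occasionally miss liquid positives. Agreement on the isolation host does not validate either test alone.
2. Spot duplicate 3 µl drops on exponentially growing cells in 0.15% agarose. Grade clearing after seven days, including small or turbid spots, so that weak effects are recorded.
3. Mix about 10^6 cells and 10^7 particles per ml in liquid. Plot infected/control fluorescence throughout fifteen days, because lysis can be late or followed by regrowth.
4. Calculate ln(final/initial particle concentration), because production can occur without collapse. Confirm rises by titration on the isolation host against a cell-free control.
5. Retest disagreements with serial dilutions. Neat lysate might clear cells without replicating, but separate plaques at high dilution indicate propagation.
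6. Enter plate lysis, liquid lysis and production separately, since one score would conceal assay-dependent pairs. Record double negatives as "no detected lysis".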